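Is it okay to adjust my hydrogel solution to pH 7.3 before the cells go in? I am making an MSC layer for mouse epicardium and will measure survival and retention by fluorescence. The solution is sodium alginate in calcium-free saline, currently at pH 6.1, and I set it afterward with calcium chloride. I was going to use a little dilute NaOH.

Yes, go ahead. The time to avoid that step is when using the acidic peptide PuraMatrix, where raising the pH drives premature assembly into aggregates, and even breaking them up fails to give a lasting heart coat. You have alginate, whose gelation here depends on calcium, so moving it to neutral pH will not set it early. Add the dilute base gradually while stirring, confirm pH 7.3, and then suspend your cells. Crosslink as planned and take your fluorescence measurements in the normal way.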